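**Scoring membrane damage in budding yeast**

Annexin V detects exposed phosphatidylserine and is used to mark membrane wounds. But budding yeast whose walls have been digested for staining show Annexin V signal at bud scars, their former division sites, even without added stress. Counting every patch therefore scores background as stress damage. This background is known only from images, so measure its frequency in your own strain.

Cell division may leave phosphatidylserine exposed, or digestion may injure the membrane at scars. Excluding scars makes sense either way.

Calcofluor white, which stains chitin, lets you separate the signals by shape. Scars are chitin rings. Mild SDS treatment adds Annexin V patches outside scars, and these coincide with chitin spots, which also form after laser wounding. Excluding everything that stains with Calcofluor would discard the damage signal too.

**A workable method**

1. Prepare stressed and mock cultures. Three hours with 0.02% SDS in YPD works.
2. Digest in buffered 1.2 M sorbitol with 50 µg/ml Zymolyase 100T. For wild-type cells, 90 minutes at room temperature works.
3. Wash in the sorbitol buffer. Stain with fluorescent Annexin V in its calcium-containing binding buffer for 20 minutes, then with Calcofluor white.
4. Check that mock patches lie mostly on rings. If staining is widespread, suspect digestion damage or cell death. If there is none, confirm that the stain works on SDS-treated cells.
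5. Exclude patches on rings and keep the rest, including those on chitin spots. Compare the percentage of cells with signal outside scars between stressed and mock samples.

**Checking with dye uptake**

Low uptake in a short dye assay does not show that a stress is harmless. With 0.02% SDS and 2 ng/ml DAPI in YPD, expect only about a tenth of cells to stain in 15 minutes, although most develop chitin spots by three hours.

Compare uptake with no addition, stress alone, 20 mM of the calcium chelator EGTA alone, and both. With SDS plus EGTA, expect about three quarters to stain. EGTA may block rapid calcium-dependent resealing, or it may make SDS more damaging, so neither uptake figure is an exact wounding rate.

**Limits**

These patterns hold for wild-type *Saccharomyces cerevisiae* growing in rich medium. They aren't established for other strains, aged cultures or other stresses, so run the same controls there. Chelation isn't needed everywhere: in HeLa cells, dye uptake detects SDS damage without it.

Whenever you score budding yeast damage with Annexin V, co-stain for chitin and count only signal outside the rings.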